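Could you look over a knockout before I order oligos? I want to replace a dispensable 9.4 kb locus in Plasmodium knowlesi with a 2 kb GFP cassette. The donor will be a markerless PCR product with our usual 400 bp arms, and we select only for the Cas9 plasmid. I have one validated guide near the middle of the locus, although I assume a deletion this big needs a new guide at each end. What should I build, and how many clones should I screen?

Keep your guide and lengthen both arms to at least 800 bp. Plasmodium lacks canonical end joining, so cut parasites generally use the donor or die. That is probably why the edited share of survivors falls only gradually with distance.

Your arms will each lie about 4.7 kb from the cut. At that distance, plan on roughly one survivor in seven being edited with 400 bp arms, and about half with 800 bp. New guides would add work you probably don't need.

1. Fuse the arms to the cassette one at a time with nested primers, giving a 3.6 kb donor.
2. Transfect, select, and allow two to three weeks to reach 1% parasitaemia.
3. Measure the green fraction, p, after recovery, since unintegrated donor contributes early fluorescence.
4. Screen at least ln(0.05)/ln(1 − p) clones for a 95% chance of a positive. That is five at p = 0.5, and 8-12 gives spares.
5. Confirm both junctions and loss of the deleted sequence.

These estimates rest on little evidence, so let your own p decide the screen.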